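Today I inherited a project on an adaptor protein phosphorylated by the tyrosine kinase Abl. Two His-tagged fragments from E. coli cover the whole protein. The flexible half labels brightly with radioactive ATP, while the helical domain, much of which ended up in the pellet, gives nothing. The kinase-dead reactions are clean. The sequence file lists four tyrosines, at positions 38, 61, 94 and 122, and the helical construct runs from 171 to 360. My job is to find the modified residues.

These bands form when Abl transfers labeled phosphate to a tyrosine it can reach. A lane can therefore be empty because the fragment has no acceptor, or because an acceptor is hidden, as can happen when a domain folds badly in bacteria. That second possibility is what would justify testing shorter, nested pieces around predicted sites before giving up on a domain.

The pellet made me consider it, but all four tyrosines lie before residue 171. The helical construct contains none of them. No change of boundaries or improvement in solubility could reveal an Abl site there, so I can take its empty lane at face value.

That leaves ordinary mapping of the flexible half. I will change each tyrosine to phenylalanine, make the quadruple mutant too, and assay them beside the wild type with the usual controls. I will subtract background and correct for the moles loaded. If several residues share the signal, mass spectrometry should help assign them. Then I will check those positions in the complete adaptor from cells. The helical domain needs no more cloning.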